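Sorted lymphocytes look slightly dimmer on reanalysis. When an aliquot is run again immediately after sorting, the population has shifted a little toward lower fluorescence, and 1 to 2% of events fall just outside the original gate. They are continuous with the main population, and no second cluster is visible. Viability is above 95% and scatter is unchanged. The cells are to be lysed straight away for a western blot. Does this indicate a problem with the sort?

No, this is normal for a good sort, and you can go ahead and lyse the cells.

A slight drop in fluorescence is expected from photobleaching on the first pass and some antibody dissociation. Measurement variation also means that cells originally near the gate boundary can land just outside it the second time. Contamination would typically appear as a separate cluster, and your viability and scatter give no sign of damage. Record 98 to 99% within the original gate and save the file.

For the blot, wash the cells in cold, protein-free PBS so that serum or BSA doesn't distort the lanes. Lyse on ice with protease inhibitors, adding phosphatase inhibitors if needed, and load equal cell numbers.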